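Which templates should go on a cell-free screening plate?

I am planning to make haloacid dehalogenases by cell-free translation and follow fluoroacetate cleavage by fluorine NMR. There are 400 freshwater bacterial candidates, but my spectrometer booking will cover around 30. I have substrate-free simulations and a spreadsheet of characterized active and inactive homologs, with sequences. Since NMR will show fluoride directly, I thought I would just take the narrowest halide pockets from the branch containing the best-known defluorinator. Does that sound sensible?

NMR can only find activity in the proteins you make, and both filters can remove good ones beforehand. Pocket width in substrate-free simulations doesn't sort defluorinators from nondefluorinators, and the two don't occupy separate branches.

My first try would be a random forest trained on the complete aligned sequences in your spreadsheet. Leave the ends on. The C-terminus helps determine defluorination in one homolog pair, and I wouldn't be shocked if it mattered in some of yours.

Make the model compete before you trust it. Hide whole sequence clusters during training, with mutants staying beside their parents, and rank those hidden enzymes twice: once with the forest and once by the closest assayed homolog left in training. Then put about a dozen dissimilar high and low scorers through your cell-free NMR assay, with positive and negative controls.

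If the forest does better and its top picks yield more hits, give it the rest of the booking. If only the closest-homolog approach works, go with that. If neither works, fill the plate with the most varied sequences you have.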